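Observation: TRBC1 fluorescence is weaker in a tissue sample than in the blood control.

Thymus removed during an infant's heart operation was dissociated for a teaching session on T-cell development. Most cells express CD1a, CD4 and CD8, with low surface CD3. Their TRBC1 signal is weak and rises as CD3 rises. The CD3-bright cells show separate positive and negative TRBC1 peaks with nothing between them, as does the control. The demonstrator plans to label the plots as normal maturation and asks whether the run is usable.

Resolution: Use the run and keep the label. Weak TRBC1 needs further investigation when it appears as an unexplained subset of mature T cells, where a staining artefact can be mistaken for a clone. Here it is confined to immature thymocytes with little surface CD3. Because CD3 and the receptor reach the surface together, these cells offer the antibody less to bind, and a faint signal is expected. The mature cells separate properly, which shows that the reagent works. Nothing in this pattern calls for restaining or a clonality assay.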